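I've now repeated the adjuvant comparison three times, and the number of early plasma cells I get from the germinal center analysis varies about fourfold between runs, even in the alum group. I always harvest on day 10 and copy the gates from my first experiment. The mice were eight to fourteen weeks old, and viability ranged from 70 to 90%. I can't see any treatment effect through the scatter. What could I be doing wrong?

My best bet is that copied gates are cutting a rare, dim population differently each run. In order, I would check:

1. Staining and instrument drift shift the boundaries. Use calibration beads, fresh compensation and fluorescence-minus-one controls each run.
2. Variable handling loses fragile plasma cells, as your viability range suggests. Keep cells cold, standardize processing time and avoid azide if staining CD138.
3. Too few events add noise. Aim for at least 100 to 200 in the final gate.
4. Immunizations differ. Standardize antigen adsorption, resuspend alum between injections and match mice by age and sex.

First regate the existing files blind to treatment. If scatter remains, variable total germinal center numbers suggest immunization, while yields tracking viability suggest handling. Include every group in each run and analyze with run as a blocking factor, which may reveal an effect already.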